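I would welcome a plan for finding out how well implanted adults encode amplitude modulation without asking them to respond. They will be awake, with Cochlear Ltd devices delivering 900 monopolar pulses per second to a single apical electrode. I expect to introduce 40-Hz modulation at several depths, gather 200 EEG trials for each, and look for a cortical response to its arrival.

Above all, score those same trials for sustained 40-Hz activity too, applying Hotelling's T² to their complex Fourier coefficients. With your setup, most adults show this steady-state response at 50–75% depth, where the onset response is usually missing. Onset scoring alone underrates encoding.

Because implant artifact imitates it, interpolate over pulses and use the opposite mastoid against Cz. In everyone, also record full-depth modulation at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag in degrees against frequency, divided by 360, is latency in seconds. Reject near-zero values and accept 30–50 ms as neural.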